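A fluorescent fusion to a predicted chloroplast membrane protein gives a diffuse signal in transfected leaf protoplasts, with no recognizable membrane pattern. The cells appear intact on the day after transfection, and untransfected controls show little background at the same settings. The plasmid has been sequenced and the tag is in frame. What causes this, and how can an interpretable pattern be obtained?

The likeliest cause is that the fluorophore is not reaching the membrane, either because the tag blocks import or because overexpression overwhelms import and insertion. Cleavage that releases free fluorescent protein is the other main possibility.

First overlay the signal with chlorophyll in a single confocal section of a dim cell, using about 1 Airy unit and no saturated pixels. Signal in the cytosol and nucleus suggests failed import or free tag. Signal within chloroplasts could be stromal, but thylakoid proteins can also look nearly uniform, so a match to chlorophyll may be the correct result. Envelope proteins should give a rim.

If the signal is stromal and the cells spent the night in darkness, try light. Import continues in the dark, but thylakoid delivery can stall. Not every protein may need light, so split a transfection and keep one plate under growth lights and one dark for 12 hours at 22 °C, ideally during the donor plants' day. If the fusion moves onto chlorophyll in light while a stromal marker does not, use illuminated cells.

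If the signal is outside the chloroplasts, check the design. An N-terminal tag masks the transit peptide, so move it to the C terminus with a flexible linker of about ten residues. Check the gene model with TargetP and transcript data too, since an in-frame clone can still lack its true N terminus. Tail-anchored outer envelope proteins are an exception and usually need an N-terminal tag.

If the design is sound, lower expression. Try 2, 5 and 10 µg of plasmid per transfection, keeping total DNA constant with empty vector, and image at about 8, 12 and 20 hours. Include free fluorescent protein and a known envelope or thylakoid marker in parallel. A pattern that appears only in early or dim cells points to overload, and a UBQ10 or native promoter should help.

Run an anti-GFP blot, or the equivalent for your tag, on cells lysed directly in SDS buffer and warmed at 37 °C, since boiling can aggregate membrane proteins. A dominant band near 27 kDa indicates free tag and calls for a different linker or tag position. Intact fusion at precursor size suggests failed import.

If imaging remains ambiguous, switch to a small HA tag and fractionate chloroplasts into stroma, envelope and thylakoids, using a carbonate wash to test integration.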